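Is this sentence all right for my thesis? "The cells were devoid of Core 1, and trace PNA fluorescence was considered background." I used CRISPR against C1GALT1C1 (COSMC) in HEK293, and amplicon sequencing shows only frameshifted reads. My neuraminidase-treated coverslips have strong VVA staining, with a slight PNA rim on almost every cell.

Neither claim follows from your sequencing. Even with COSMC completely disabled, HEK293 cells can retain weak PNA staining that is probably authentic Core 1. The likely cause is COSMC2, a onetime presumed pseudogene that seems to chaperone C1GALT1 inefficiently, though only staining evidence supports this so far. Process C1GALT1-knockout cells beside yours and photograph both with an equally long exposure. If your rim is brighter, test whether also removing COSMC2 eliminates it. Otherwise, without those controls, write: "Core 1 was strongly reduced, and the faint remaining staining may reflect COSMC2-supported synthesis."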